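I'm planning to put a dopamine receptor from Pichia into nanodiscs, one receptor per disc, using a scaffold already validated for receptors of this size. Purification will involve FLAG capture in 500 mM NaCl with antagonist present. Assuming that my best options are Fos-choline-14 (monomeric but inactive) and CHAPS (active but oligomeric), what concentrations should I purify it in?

People usually ask about disc diameter first, but your scaffold settles that.

Think about the urge to give every ingredient its normal working dose. In a mixture, one ingredient may already be doing the bulk job, and a full dose of the other can import its drawbacks along with its benefit.

For CHAPS, that dose would be 0.5% or more, to reach its critical micelle concentration. With melatonin receptor MT1, such levels over much less Fos-choline-14 bring oligomers back, probably as partly dissolved membrane material. If your receptor is similar, you would be feeding clusters into the discs.

Let Fos-choline-14 make the micelles, and add just 0.1% CHAPS to protect binding. Try 0.25% Fos-choline-14 during extraction and 0.1% during chromatography, always equalling or exceeding CHAPS by weight. These values are established only for MT1, so before reconstituting, confirm that your size-exclusion monomer fraction binds ligand and shows suitably small particles by negative stain.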